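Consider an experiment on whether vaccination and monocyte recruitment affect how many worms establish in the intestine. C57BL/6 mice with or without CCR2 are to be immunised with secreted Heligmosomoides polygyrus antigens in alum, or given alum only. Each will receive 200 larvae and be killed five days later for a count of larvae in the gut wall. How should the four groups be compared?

These counts arise as swallowed larvae enter the intestinal wall, where they can be tallied under a dissecting microscope. Every mouse alive at sampling contributes a value. In experiments lasting three or four weeks, unvaccinated CCR2 knockouts leave a gap, because they die or require culling with intestinal bleeding on days 7–9.

Sampling on day 5 precedes those losses, and establishment is exactly what this experiment asks about. Keep all four groups, and use the ordinary factorial analysis to estimate the effects of genotype, vaccination and their interaction.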